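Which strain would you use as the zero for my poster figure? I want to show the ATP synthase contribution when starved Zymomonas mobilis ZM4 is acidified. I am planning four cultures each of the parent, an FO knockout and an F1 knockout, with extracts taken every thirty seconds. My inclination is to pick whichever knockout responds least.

By default, use neither. Your rule would pick the F1 knockout, which shows no ATP rise after acid. However, its fold response to glucose is weak too, although glycolysis requires no synthase, so its ability to make ATP otherwise is in question. The FO knockout responds to glucose and, for unknown reasons, to acid.

Split every starved culture between acid and 5 mM glucose, and measure absolute ATP per biomass before and afterward. A knockout that gains less and ends lower than the parent on glucose is flagged as impaired. Put the unsubtracted curves on your poster and leave off any synthase percentage.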